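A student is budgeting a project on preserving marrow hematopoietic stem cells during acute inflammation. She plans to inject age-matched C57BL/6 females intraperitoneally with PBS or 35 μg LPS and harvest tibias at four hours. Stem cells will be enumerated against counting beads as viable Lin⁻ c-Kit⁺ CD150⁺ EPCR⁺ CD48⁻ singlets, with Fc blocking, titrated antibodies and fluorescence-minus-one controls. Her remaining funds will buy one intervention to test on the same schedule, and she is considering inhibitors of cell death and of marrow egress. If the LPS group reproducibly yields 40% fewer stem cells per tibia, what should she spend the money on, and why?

What would a 40% fall actually show? It would show fewer cells in her gate. They could have died, left or changed their surface. Could it be a counting error? Beads and reproducibility make that unlikely. She has also avoided Sca-1, which inflammation drives up.

Is death plausible? Some is, but four hours seems short for losing that many mostly quiescent cells. What about egress? LPS does mobilize stem cells, but I would expect most of that to come later.

So what is inflamed marrow doing to her markers? LPS rapidly activates ADAM17, also called TACE. This protease cuts EPCR from the cell surface and can cut c-Kit too. Activated myeloid cells may keep releasing proteases in the harvested suspension. A living stem cell could stay in the tibia, lose EPCR and vanish from her count. Would her controls notice? No. Fc blocking, titration and fluorescence-minus-one controls cannot reveal a missing epitope.

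Can she check for free? Yes, she can regate her files without requiring EPCR and with a generous c-Kit boundary. Shedding predicts that Lin⁻ CD150⁺ CD48⁻ numbers largely hold while EPCR dims. True loss predicts that the deficit remains, and that would change my advice.

I think marker shedding is more likely than either death or egress, though it is unproven. Provided the regating agrees, she should buy an ADAM17 inhibitor and give it just before LPS or PBS. I would expect it to restore much of the count. Since it also blocks TNF release, she should not take that recovery as proof that stem cells were saved.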